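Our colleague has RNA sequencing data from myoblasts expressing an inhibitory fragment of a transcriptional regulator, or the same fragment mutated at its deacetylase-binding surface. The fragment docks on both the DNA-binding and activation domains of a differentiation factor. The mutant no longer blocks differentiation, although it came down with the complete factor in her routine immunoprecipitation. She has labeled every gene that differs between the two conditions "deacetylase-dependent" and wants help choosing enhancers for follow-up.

Proteins joined at two sites can still precipitate together after one site fails. Her control therefore leaves open whether the mutant has lost only the deacetylase, and the gene labels depend on that assumption. Genes freed by a broken contact with the factor would enter the same list, and further sequencing replicates would not separate them.

Before choosing enhancers, she should express the complete factor and two variants, each missing one docking region. She should then precipitate each with the very same wild-type and mutant fragments used for sequencing, checking that the variants are expressed and reach the nucleus. Each variant reports on the contact it retains, provided the wild-type fragment binds it.

Should the mutant bind both variants, her label is a fair working interpretation, although qualitative blots can miss weakened affinity. Should it fail with one, the expression changes could reflect loss of the deacetylase, that contact, or both. She would then need a cleaner mutant to pick enhancers by mechanism. Meanwhile, the list should be labeled "dependent on the mutated residue."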